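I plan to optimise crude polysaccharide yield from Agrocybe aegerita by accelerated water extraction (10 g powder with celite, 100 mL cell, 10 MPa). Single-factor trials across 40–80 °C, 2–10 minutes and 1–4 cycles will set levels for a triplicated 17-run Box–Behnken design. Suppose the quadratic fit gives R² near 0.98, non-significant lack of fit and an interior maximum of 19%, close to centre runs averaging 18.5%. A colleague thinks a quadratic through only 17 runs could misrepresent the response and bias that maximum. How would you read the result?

The colleague's concern is reasonable in principle, because a quadratic only approximates extraction behaviour and a Box–Behnken design does not sample the corners. With the usual twelve edge points and five centre runs, ten coefficients leave three degrees of freedom for lack of fit and four for pure error, so modest curvature could go undetected. Here, however, the maximum is interior and only 0.5 percentage points above a directly measured 18.5%. Even if the whole predicted gain were spurious, the error would be under 3% of the yield. A serious bias would require a sharp feature near the centre, which smooth dissolution and diffusion are unlikely to produce.

The materials offer another possible distortion. Celite keeps the swelling powder permeable, but it could also retain polymer or shed fines into the weighed product. It binds neutral glucans weakly in water, and the cell's outlet filter should hold back the fines. Shifting the yield by one point would take 100 mg per run, which is unlikely with an intact filter. The steel cell and 10 MPa pressure should do little chemically, and water at 80 °C or below for minutes will cause negligible hydrolysis. Native glucanases could act briefly at the cooler settings, but any effect would be part of the real process yield.

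Water also extracts protein, pigments and salts, some of which accompany the polysaccharide through recovery. This could be a substantial share of the mass, but it matters for a claim about purity, whereas the stated response is crude yield.

The result can therefore be read as it stands: the model is adequate within the tested range, and the optimum should deliver about 19% crude polysaccharide. Confirmation runs at those settings will probably give roughly 18.5–19.5%. The optimum is likely broad, with the centre conditions nearly as good, and a larger design is unnecessary.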